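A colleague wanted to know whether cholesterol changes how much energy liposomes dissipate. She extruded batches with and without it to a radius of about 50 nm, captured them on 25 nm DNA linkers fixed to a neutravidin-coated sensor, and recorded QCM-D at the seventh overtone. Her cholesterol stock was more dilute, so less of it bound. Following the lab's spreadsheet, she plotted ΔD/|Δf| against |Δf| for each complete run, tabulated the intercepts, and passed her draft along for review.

Taking a straight-line intercept is customary, but it assumes that the ratio settles toward a single-particle value. That works for directly adsorbed liposomes. Tethered ones remain hydrodynamically coupled, and their ratio keeps climbing, by about 40% for each tenfold drop in coverage. Her intercepts therefore depend on how far each run progressed. Binding half as much inflates the answer by nearly 10%, which could conceal or imitate a cholesterol effect.

The existing recordings are enough for a revision:

1. Rezero Δf and ΔD just ahead of capture, and keep the binding data that clearly exceed noise and drift.
2. Bin them to avoid overweighting the plateau, and confirm that both batches give log-log slopes around 0.85.
3. Fit ΔD = a|Δf|^0.85 by taking ln a as the average of ln ΔD − 0.85 ln |Δf|.
4. Replace the intercepts with a, stating exponent, units and range, and verify it where the runs overlap.

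Should the slopes differ, she must compare ΔD at equal |Δf|. She should also confirm matching sizes before discussing membrane stiffness.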